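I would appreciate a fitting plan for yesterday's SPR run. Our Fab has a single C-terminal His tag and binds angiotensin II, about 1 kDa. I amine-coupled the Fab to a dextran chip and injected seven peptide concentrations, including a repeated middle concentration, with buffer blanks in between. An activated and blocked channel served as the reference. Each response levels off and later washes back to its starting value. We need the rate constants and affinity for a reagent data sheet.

A hasty analysis might see a His-tagged Fab with a tiny peptide, assume Fab loss, and trim the curves and float their baselines. That would discard good data and make the rates less certain.

Those measures belong to runs in which one His tag holds the Fab on an anti-His chip. Binding can then appear to release Fab, producing downturns and negative tails that survive blank subtraction. Your Fab is amine-coupled, so covalent bonds hold it and the tag plays no part. Use the standard analysis.

1. Subtract the blocked channel from each trace, and then subtract the neighboring buffer blanks.
2. Fit the complete association and dissociation curves globally to a 1:1 model, with common ka, kd and Rmax, and with dissociation decaying to zero.
3. Divide kd by ka to obtain KD.
4. Inspect the residuals, and overlay the repeated injections to confirm that the surface kept its activity.

On the data sheet, identify the reagent as an amine-coupled Fab, since another antibody format or attachment may give a different affinity.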